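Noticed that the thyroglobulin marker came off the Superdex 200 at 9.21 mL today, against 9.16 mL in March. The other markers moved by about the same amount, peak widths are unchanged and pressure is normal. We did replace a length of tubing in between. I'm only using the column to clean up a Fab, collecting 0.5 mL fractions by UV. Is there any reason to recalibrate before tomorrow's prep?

No, go ahead with the prep. A 0.05 mL shift shared by all the markers, with unchanged peak widths and pressure, is just what you'd expect from a small change in tubing volume. About 25 cm of 0.5 mm bore tubing holds that much. It's only a tenth of one fraction, and because you're choosing fractions by UV, the calibration doesn't determine what you collect anyway.

Tubing that shifts the UV trace lies between the injection valve and the detector, so the delay volume to the fraction collector should be unaffected. That setting only needs updating if you also changed the tubing after the UV cell.

Equilibrate and run as usual. Assuming it's a 10/300 column, load no more than about 0.5 mL of spun sample and expect the Fab at around 15 to 16 mL. Keep the edge fractions separate until you've seen a nonreducing gel. Note the tubing change and today's volumes in the column log as your new baseline, and save recalibration for when you need a size estimate.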